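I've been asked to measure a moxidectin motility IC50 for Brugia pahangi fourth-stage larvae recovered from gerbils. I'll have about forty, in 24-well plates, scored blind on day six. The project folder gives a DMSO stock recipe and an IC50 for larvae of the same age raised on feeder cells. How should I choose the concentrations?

My only guide to sensitivity comes from organisms with a different upbringing. Artificial rearing can change development, leaving them vulnerable to things they would normally withstand. Wheat that resists bunt fungus outdoors can fail after long chilling and greenhouse growth, probably in part because the cold weakens its resistance.

My feeder-cell larvae could be that greenhouse wheat. If so, doses centred on their IC50 would leave the gerbil larvae moving, and I'd spend them all without getting a curve.

For Brugia that's only a suspicion. In heartworm, though, cultured larvae stay motile but stunted, and their moxidectin IC50 is about 0.3 µM, against roughly 50–65 µM for host-reared ones. I won't borrow the multiplier, but I'll leave room for it. I'll keep one dose near the cultured IC50 and extend to 300–1,000 times that, as far as the drug stays dissolved in complete medium. Most larvae will go at the high end, with solvent-matched controls, and I'll run cultured larvae alongside to measure the shift.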